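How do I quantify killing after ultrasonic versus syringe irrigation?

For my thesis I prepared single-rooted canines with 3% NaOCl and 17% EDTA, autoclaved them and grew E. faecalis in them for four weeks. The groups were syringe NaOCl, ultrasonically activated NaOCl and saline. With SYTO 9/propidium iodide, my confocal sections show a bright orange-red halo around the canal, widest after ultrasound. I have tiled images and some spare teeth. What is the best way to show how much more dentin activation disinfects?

Most people would calculate red/(red + green) and compare it with saline, but that may overstate your killing. NaOCl degrades collagen, EDTA adds to the erosion, and the porous dentin can stain red with no bacteria in it. The color fades with depth, so your wider halo could partly be wider damage. Saline treatment does not reproduce that damage, and neither rinsing nor thiosulfate undoes it.

The evidence is largely qualitative, from a single group, and offers no correction factor. Use your spare teeth to check.

1. Keep NaOCl out of all preparation. Instrument with saline, apply sonically activated 17% EDTA for the shortest time that opens tubules in a pilot, and rinse with ultrapure water.
2. Set up untreated infected and uninfected controls. Crucially, also run uninfected roots through each full irrigation protocol. Image them at the same settings, depths and root levels to see each protocol's background.
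3. At high magnification, accept bacterial signal within tubules and reject diffuse staining or rings around them. Your rules should find almost no killing in uninfected roots. If you cannot separate the signals, call the fluorescence confounded and rely on culture.
4. On coronal, middle and apical sections, trace the dead-bacteria zone and subtract the lumen area. Do likewise with green in infected controls to measure colonization. Depth alone misleads because sclerosis limits mesiodistal penetration.
5. Split each section into 16 equal sectors and record the fraction of evaluable sectors with green bacteria inside the zone the irrigant reached. Expect survivors to be common.
6. Fit treatment, level and sclerosis grade with a random intercept per tooth, logging skewed areas and using a beta-binomial model for sectors. Compare groups level by level.

Present area and survivors together, and label both exploratory, as they have had little testing beyond straight canals with single-species biofilms.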